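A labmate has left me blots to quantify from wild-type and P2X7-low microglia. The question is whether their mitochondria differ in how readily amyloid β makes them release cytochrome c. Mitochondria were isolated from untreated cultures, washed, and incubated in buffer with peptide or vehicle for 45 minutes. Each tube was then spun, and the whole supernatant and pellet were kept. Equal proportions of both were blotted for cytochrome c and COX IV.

Seeing microglia, amyloid and P2X7 together makes me ask whether any released protein could have escaped measurement. That is a concern when living cells are treated for hours, because they may pack cytochrome c into microvesicles that get thrown out with the medium. A line that exports more then looks deceptively resistant.

But this peptide was added to isolated mitochondria. The tubes held no cells to shed vesicles, and all the liquid was kept. Whatever came out of the mitochondria is in the samples I have, so the standard calculation applies.

For each tube, I will take percentage release as 100 × S/(S + P), where S and P are the supernatant and pellet signals. I will confirm that the bands are unsaturated and that COX IV stayed in the pellet. After subtracting each preparation's vehicle value, I will report the difference between lines with a confidence interval across independent isolations. That answers the question about how sensitive the mitochondria themselves are.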